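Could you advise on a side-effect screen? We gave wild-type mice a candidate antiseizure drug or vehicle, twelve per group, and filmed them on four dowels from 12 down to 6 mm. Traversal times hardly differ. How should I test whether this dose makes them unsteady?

Comparing mean times is standard, but unsteady mice can sometimes crawl as quickly as others walk. First, blind to treatment, mark every trial as walked (belly up, paws on top), crawled (dragging or clasping) or failed. Compare how many mice walked most attempts, counting failures as attempts, using Fisher's exact test per dowel at 0.0125. Effects may surface only on the middle dowels or the thinnest. Then read times and slips by style. Evidence from mutant mice is mixed, so check whether your crawlers really keep pace on the same dowel.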